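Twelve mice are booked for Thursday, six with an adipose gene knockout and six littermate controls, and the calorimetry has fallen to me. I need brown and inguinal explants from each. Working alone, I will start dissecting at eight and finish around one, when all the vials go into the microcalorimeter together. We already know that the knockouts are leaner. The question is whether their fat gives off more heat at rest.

The first explants will wait five hours, so I need to settle where they wait. An ice bucket feels protective, but it can cost brown fat around half its resting heat, even with preservation buffer. Warming up in the instrument will not reliably bring that back, and resting heat is my endpoint.

Instead, each piece goes immediately into high-glucose DMEM at 37 °C, supplemented with HEPES, stabilized glutamine and 1% bovine serum albumin. Both depots should stay close to fresh output for six hours, which makes two o'clock my deadline. I will alternate genotypes and always cut the same inguinal region.

At loading, I will weigh the pieces and make each up to 200 µL with assay medium, counting 1 mg as 1 µL. After about 45 minutes, I will compare blank-corrected heat per gram over a shared window before any plateau.

The evidence cannot exclude slight rundown, so I will request spare controls to dissect last and estimate each depot's held-to-fresh basal ratio with a confidence interval. Isoproterenol would tell me little here, because stimulated output survives even when the baseline falls.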